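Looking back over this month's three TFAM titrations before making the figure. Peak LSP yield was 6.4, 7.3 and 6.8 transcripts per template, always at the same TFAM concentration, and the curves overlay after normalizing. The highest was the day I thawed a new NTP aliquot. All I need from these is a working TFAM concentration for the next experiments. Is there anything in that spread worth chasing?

No, there is nothing worth chasing. The three peaks average 6.8 transcripts per template with a standard deviation of about 0.45, or 7%, which is good agreement for independent transcription assays. One run had to be highest, and a single coincidence with a new NTP aliquot isn't evidence of an effect. What matters for your purpose is that the optimum and curve shape were the same each time.

Use the TFAM concentration that gave the peak. Keep the template concentration and salt the same, and note the TFAM to template ratio, since the optimum depends on how much DNA is present. You would only need to titrate again for a new TFAM prep or a substantially different template or buffer.

For the figure, show all three runs as individual points with their mean, and report the peak as 6.8 ± 0.5 transcripts per template (mean ± SD, n = 3).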